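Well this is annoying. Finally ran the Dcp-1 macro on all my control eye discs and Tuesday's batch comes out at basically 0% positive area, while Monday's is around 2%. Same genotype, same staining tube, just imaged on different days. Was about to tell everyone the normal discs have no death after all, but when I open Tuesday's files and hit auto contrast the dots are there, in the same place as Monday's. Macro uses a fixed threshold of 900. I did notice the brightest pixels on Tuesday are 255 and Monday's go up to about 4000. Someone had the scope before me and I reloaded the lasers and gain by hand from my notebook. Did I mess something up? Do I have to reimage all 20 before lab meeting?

You probably don't need to reimage. Tuesday's files are almost certainly 8-bit (maximum 255) and Monday's 12-bit (maximum 4095), so no Tuesday pixel can reach your threshold of 900. The previous user probably changed the bit depth, which is easy to miss when restoring lasers and gain by hand.

Open an original file from each day with Bio-Formats and compare the metadata. If Tuesday's original is 12-bit, only the export was wrong and you can rerun on the raw files. If it was acquired at 8-bit, use a threshold of 56, which is the equivalent of 900. Avoid applying auto contrast or using Fiji's default 8-bit conversion on Monday's images, because both can scale each image differently.

While you're there, check that laser power, gain, offset, pinhole, pixel size and dwell time match. Then overlay the masks on a few discs from each day to confirm that they pick out the dots similarly. Tuesday's background should be roughly one sixteenth of Monday's. If other settings differ or the masks look wrong, reimage just Tuesday's slides, loading the settings from one of Monday's files, which is also the safest routine in future.

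For lab meeting, show the corrected values labeled by imaging day. Your controls do have some cell death, as normal eye discs should.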